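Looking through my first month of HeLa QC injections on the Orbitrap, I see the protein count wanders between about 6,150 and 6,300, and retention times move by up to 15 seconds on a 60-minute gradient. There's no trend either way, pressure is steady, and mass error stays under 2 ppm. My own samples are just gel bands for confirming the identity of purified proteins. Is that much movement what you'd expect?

Yes, that's normal, and it describes a stable system. A range of 6,150 to 6,300 proteins is only about 1.2% either side of the midpoint. You'd expect that from low-abundance proteins falling just above or below the identification threshold and, in data-dependent runs, the instrument picking slightly different precursors each time. Fifteen seconds is about 0.4% of your gradient, easily explained by small changes in temperature, solvent batches and column condition. With steady pressure, mass error under 2 ppm and no trend, there's nothing to adjust.

Confirming a purified protein from a gel band is also an undemanding job. You'll usually have many strong peptides from the target, so variation this small won't change an identification.

Keep this month as your baseline and carry on with the same HeLa load, method and search settings. As rough working limits, I'd take a closer look if:

1. The protein count falls more than about 10%, to below 5,600 or so, and stays there with a fresh aliquot.
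2. Retention times shift by a minute or more, or keep moving in one direction, particularly if the pressure changes too.
3. Mass error creeps toward 5 ppm, which calls for recalibration.

For your own samples, a blank between bands will do more good than tighter QC, because carryover from one abundant protein can show up convincingly in the next run.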